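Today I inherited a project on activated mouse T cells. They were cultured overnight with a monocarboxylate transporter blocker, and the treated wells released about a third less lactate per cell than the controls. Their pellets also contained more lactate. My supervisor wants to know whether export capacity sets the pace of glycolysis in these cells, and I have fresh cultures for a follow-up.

I can't tell yet, because a fall of just 0.1 in intracellular pH (pHi) might cost a fifth of the flux. Retained lactate is ambiguous too. It can largely restore efflux in pancreatic cancer lines, yet it slows glycolysis in mouse T cells. Findings differ between labs, so I must test our cultures.

Above all, I need permeability, P. I'll load cells with calibrated cSNARF1, equilibrate them in 30 mM lactate for five minutes, then remove lactate quickly, keeping drug throughout. P is the initial rate of pHi rise times intrinsic buffering capacity, divided by [H⁺]in[lactate]in. Stepwise ammonium removal gives the buffering, and loaded lactate is 30 mM × 10^(pHi − bath pH).

Next I'll follow output for 16 hours in matched, strongly buffered cultures, recording pHi and medium pH, and plot relative late slopes against relative P. A plateau means compensation, while a proportional decline at constant pHi supports export limitation. If pHi drops, I'll vary medium pH without drug to see whether acidity explains the loss. I'll also test added L-lactate at matched pHi.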